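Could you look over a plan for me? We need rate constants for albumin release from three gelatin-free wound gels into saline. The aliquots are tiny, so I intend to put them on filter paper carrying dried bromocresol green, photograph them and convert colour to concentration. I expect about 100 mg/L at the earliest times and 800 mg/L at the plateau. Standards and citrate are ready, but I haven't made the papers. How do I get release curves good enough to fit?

Most people would borrow the solution assay's pH 4 buffer for its yellow blank. On paper, that can leave the calibration two to three times shallower, burying your early time points in noise. Instead, dry 2.5 mM dye in 10 mM citrate at pH 5. Keep the citrate weak, since excess can bend the response and distort your rate constants. Check pH 4, 5 and 6 with triplicate standards in one session, using saline exposed to albumin-free gel and reading the red channel after 15 minutes. Fit kinetics only with the steepest calibration that is linear over 100–800 mg/L.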